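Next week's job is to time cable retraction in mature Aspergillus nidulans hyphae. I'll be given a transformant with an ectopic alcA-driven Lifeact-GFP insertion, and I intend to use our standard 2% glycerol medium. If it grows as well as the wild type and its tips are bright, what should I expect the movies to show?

Excess Lifeact stabilizes the cables it labels, and glycerol alone can supply that excess. My movies could therefore show overlong cables moving about sixfold too slowly, however well the fungus grows. Medium with 2% threonine plus 0.01% glucose gives lower expression, despite containing inducer, and largely restores dynamics. That is established for one Lifeact-GFP strain, so mine may need its glucose adjusted. I should expect to lose over nine-tenths of the tip signal while still seeing cables. I'll grow the hyphae in that mixture overnight at 28°C and time retraction there.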